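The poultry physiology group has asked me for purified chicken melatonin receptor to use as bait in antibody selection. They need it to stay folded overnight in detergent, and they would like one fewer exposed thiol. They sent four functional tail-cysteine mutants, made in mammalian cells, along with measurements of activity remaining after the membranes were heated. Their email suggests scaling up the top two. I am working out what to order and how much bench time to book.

I should book five small purifications, covering wild type and every mutant. Taking the top two assumes that the order survives extraction, and it may flip. Loss of a palmitoylation site can go unnoticed in a bilayer and prove costly in a micelle, while a poor performer in membranes may be nearly normal once purified. I know of no evidence either way for this bird receptor, so I have to measure it.

All five will go into the selection detergent with equal ligand and cholesteryl hemisuccinate. I'll warm them near 40 °C, adjusting until wild type visibly decays, and chill aliquots at intervals. Dividing each background-corrected activity by its unheated value gives the ranking I'll use.

I also need tandem mass spectrometry time, because a low membrane score doesn't reveal which cysteine is acylated. I'll request protease digests without reduction or alkylation, to spare the thioester, and a search for cysteine plus 238.23 Da. A negative result would be inconclusive. I'll preserve any mapped site and confirm that my choice survives overnight under selection conditions.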